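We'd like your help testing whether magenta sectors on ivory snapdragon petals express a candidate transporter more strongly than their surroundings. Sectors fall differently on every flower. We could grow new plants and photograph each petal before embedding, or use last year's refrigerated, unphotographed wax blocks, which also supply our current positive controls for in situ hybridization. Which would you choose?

Most people would worry about RNA decay in storage, but blocks that supply your working controls evidently still hold usable RNA.

What interests me is that you'd be replacing specimens solely to recover information supposedly lost in preparation. Detectable features are often tougher than expected. Even easily shed acetyl groups on protein-bound sugars can show up after a gel and a blot. If your sectors are similarly persistent, each block carries its own map, and regrowing would cost months for a less direct one.

Snapdragon magenta can indeed withstand fixation, dehydration and embedding, washing out only during dewaxing and in situ processing. Send the old blocks first. We'll confirm on an unstained section that your protocol preserved distinct sectors. If so, we'll photograph all sections in wax, hybridize them, and match the before and after images by anatomy, scoring expression inside and outside each sector.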